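A spinal cord histologist would naturally assume that cells stained by the antibody CC1 are oligodendrocytes, which insulate nerve fibres. A day after injury in mice, however, CC1 can also stain nearby neurons, for unknown reasons. Uninjured controls give no hint of the overcount.

Cell reprogrammers meet a related difficulty. When rat fat stromal cells are steered toward an oligodendrocyte fate, several accepted markers of success are already present in the starting cells. In each case, a marker's exclusiveness depends on which alternatives were examined.

**Worked case**

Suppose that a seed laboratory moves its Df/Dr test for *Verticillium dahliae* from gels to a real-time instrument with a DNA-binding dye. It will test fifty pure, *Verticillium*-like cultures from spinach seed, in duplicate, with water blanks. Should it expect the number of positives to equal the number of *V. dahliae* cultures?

One signal is again being asked to sort an unsurveyed population, so every unintended responder will join the total. Fluorescence takes the place of staining, and other seed fungi that of the neurons or unconverted cells. The count may therefore run high. The resemblance is one of logic, and cannot identify the responders.

That requires a particular fact: in conventional PCR, Df/Dr can yield the expected 490 bp product from *Gibellulopsis nigrescens*, which looks similar, and from *V. isaacii* and *V. longisporum* A1/D1. Running known *G. nigrescens* DNA should show whether it also amplifies under the new conditions. The laboratory should treat positives as presumptive, sequence them with ITS1/ITS4, and place the reads among authenticated references, finishing with A1f/A1r PCR to exclude *V. longisporum*.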